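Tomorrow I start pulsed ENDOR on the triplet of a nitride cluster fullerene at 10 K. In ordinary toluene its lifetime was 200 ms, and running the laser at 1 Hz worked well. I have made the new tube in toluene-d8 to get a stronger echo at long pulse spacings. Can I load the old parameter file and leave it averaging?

Remeasure the lifetime first. Your triplet decays at just 5 s⁻¹, so deuterating the solvent can slow it noticeably, even though the fullerene has no hydrogens. Allow for roughly a third longer, up to 280 ms, although that estimate is thinly supported. At 0.5 Hz, follow the echo for at least 1.4 s after the flash. Fit the slow absorptive tail, provided the spins thermalize much sooner. Then set f ≤ 1/(4.6τ) for about 1% carryover, and confirm that halving f changes neither the signal per shot nor τ.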